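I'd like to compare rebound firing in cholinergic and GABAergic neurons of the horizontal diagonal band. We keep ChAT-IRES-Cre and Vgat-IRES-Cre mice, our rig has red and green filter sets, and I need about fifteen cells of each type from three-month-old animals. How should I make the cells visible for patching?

Whatever you choose will convert gene activity into a lasting mark, so it matters when the marking can begin. If it begins in the embryo, cells that later abandon the gene remain mixed in with those you want.

Breeding your drivers to reporters opens that early window. With Vgat, it could put cholinergic cells into both of your groups and shrink the difference between them. The drivers happen to behave differently in the basal forebrain: a Vgat cross can label most cholinergic neurons, while a ChAT cross is usually as specific as adult virus.

Use virus for Vgat, and whichever is convenient for ChAT. Inject about 30 nl of AAV10-hSyn-DIO-mCherry, at a few times 10^12 genome copies per ml, into eight-week-old mice. Record four weeks later, away from the track. Not every lab gets the same specificity, so require ChAT staining in at least 95% of labeled cells in the cholinergic group, and verify the other group by Vgat in situ hybridization.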